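If a mutant performs normally, is the mutation harmless? Plant biologists have reason to hesitate. The immune receptor RPS4, overexpressed with its partner, can kill tobacco leaf cells despite mutations that disable its signalling domain when that is tested alone. Extra copies possibly offset the weakness, though the cause remains open.

Microscopists can be similarly misled by fluorescent Cas9 aimed at an RNA. With abundant protein and just one guide RNA gene, targeted cells may look like untargeted controls, probably because most of the protein has no guide. In either field, apparent sameness may reflect how much protein was supplied.

Exercise.

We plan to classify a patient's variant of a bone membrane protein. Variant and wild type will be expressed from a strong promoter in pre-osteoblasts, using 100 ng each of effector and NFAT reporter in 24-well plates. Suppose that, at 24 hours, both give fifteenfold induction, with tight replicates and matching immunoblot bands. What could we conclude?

Solution. This tie, too, would come from cells loaded with protein. Luciferase, like leaf death, may register a full response from the weaker form, while additional copies, like guideless Cas9, contribute nothing useful. Saturation is the probable explanation for such convergence, although its limiting step is unidentified. Calling the variant neutral could overlook a roughly threefold gain in activity.

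We could conclude only that both forms activate the reporter. To compare their strength, repeat with lysis at about 9 hours, even though signalling is indirect, or titrate the effector upward from 6 ng in twofold steps at constant total DNA. Judge the variant where both signals are clearly above the neutral control and still increase with plasmid or time, and confirm equal protein in that same condition.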